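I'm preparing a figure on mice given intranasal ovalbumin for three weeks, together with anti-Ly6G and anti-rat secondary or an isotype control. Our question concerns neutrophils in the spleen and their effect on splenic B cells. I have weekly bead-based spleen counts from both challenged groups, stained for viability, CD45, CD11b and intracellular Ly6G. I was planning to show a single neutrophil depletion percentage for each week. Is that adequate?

Yes, your plan fits the question. A single percentage causes trouble when the tissue contains two sizeable populations that respond differently. That can happen in nasal mucosa, where lengthy treatment may reduce Siglec-F+ neutrophils more steadily than Siglec-F− ones. Reports are few and conflicting, so anyone making a nasal claim should check by counting both. Although you challenge through the nose, your measurement and your claim concern the spleen, where Siglec-F+ neutrophils are scarce.

Go ahead and gate live CD45+ singlets that are positive for CD11b and intracellular Ly6G. This captures surviving cells whose surface epitope is covered by the injected antibody. Use the beads and the fraction of the organ sampled to obtain neutrophils per spleen.

At each harvest, depletion is 100 × (1 − average treated count / average control count from that week). Show it with a confidence interval and the individual animals' values. Then read your B cell results in light of the depth and duration of that reduction.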